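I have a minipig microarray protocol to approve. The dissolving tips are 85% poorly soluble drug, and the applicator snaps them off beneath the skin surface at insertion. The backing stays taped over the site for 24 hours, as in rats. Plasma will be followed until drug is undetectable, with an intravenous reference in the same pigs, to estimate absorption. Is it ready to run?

People will ask about species differences in clearance, but the intravenous reference covers those. What catches my eye is the rat timetable, because a borrowed deadline can write off a slow starter. Some marrow progenitors look unproductive at the customary one-week harvest simply because their output peaks in week three.

Tips like these can take days to dissolve in living minipigs, and early removal can then carry away nearly the whole dose. For that to happen, though, they must still be joined to the backing. Ours are detached at insertion, so however slowly they dissolve, lifting the cover cannot withdraw them.

I'll approve it without a wear-time pilot. We will remove the backing at 24 hours, sample as planned, and calculate absorption from dose-normalised plasma areas against the intravenous reference.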